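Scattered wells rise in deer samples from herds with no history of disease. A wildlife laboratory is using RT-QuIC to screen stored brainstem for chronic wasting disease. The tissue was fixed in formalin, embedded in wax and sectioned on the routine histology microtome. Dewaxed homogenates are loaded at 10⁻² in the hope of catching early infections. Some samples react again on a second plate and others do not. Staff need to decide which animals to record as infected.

Two artifacts can mimic infection here. Concentrated dewaxed tissue can react spontaneously, often in a single well and more in some laboratories than others. Seeds can also arrive from a previously sectioned block. Spontaneous signals may vanish on a second plate, whereas contamination can persist even in fresh homogenate, so a repeat reaction does not prove infection.

1. Return to each questionable block. Shave away the surface with a fresh blade, discard it, and collect sections with another.
2. Prepare dozens of known negative deer brainstems and a range of positives, including weak ones, in the same way. Test from 10⁻² through 10⁻⁸, recutting and retesting negatives that react.
3. Adopt the single dilution giving the clearest separation. Try 10⁻⁴ tissue, a thousandfold dilution of 10% homogenate. That value comes from human cortex, and early infection in deer may need heavier loading.
4. Require at least two of four wells to rise, with mean peak fluorescence more than five standard deviations above the negatives' mean. Confirm performance on other known animals.

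Refer deer reacting only at heavier loads than your chosen one for immunohistochemistry.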